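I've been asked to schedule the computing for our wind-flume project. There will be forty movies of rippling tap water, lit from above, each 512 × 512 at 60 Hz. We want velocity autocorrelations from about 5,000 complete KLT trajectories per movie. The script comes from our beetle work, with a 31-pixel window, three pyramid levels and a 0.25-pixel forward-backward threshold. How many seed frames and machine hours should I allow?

Both numbers depend on the script transferring, and its subject has changed from a persistent object to a repetitive, deforming texture. A small piece of such a texture has little to identify it. By the next frame, some other piece probably fits about as well, and the farther the search extends, the more impostors it meets.

In the flume those would be other ripples, brought within reach by the three levels. Whatever the exact cause, these defaults can make big false jumps on water. Jumps weaken temporal correlations, so I'd conclude that the pattern forgets its motion sooner than it does. The beetle threshold could also throw out most tracks, leaving me budgeting for a needlessly poor yield.

My instinct is to shrink the window so that it holds less deformation, but water needs the opposite. I'll start at 129 × 129 to pool many ripples, drop to one level, and loosen the threshold to 8 pixels. That will run more slowly, so the beetle timings are no use.

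Since these values are only a starting point, I'll first inspect overlays and velocity spikes at 31, 65 and 129 pixels on one short clip, seeding mid-interval and tracking 32 frames each way. Unless a smaller window jumps just as rarely, I'll calculate seed frames and hours from the survival rate and running time at 129.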